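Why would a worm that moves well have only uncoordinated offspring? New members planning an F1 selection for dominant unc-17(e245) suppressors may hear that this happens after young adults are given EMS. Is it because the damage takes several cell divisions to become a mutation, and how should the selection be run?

Most fertile candidates from treated adults do fail to transmit. They are probably mosaics with nonmutant germlines. Delayed fixation could cause that, but so could immediate mispairing on one strand when damaged gamete DNA first replicates after fertilization. Both explanations favor earlier treatment.

1. Bleach adults and hatch the eggs overnight in M9 to synchronize the parents.
2. Feed them and give 0.05 M EMS for 4 hours at L1 to L3, because candidates from these stages nearly always transmit.
3. Single each candidate to confirm inheritance, and discard any without suppressed F2.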